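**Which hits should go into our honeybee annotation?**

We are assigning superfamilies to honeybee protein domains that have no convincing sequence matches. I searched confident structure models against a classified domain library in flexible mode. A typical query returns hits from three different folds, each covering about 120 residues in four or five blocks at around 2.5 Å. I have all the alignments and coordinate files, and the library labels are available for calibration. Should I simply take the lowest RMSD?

**Best answer**

The telling detail is that three different folds fit equally well in four or five blocks. Each block has received its own rotation and translation, so your 2.5 Å mostly says that the pieces look alike. Helices and hairpins look alike in unrelated proteins too. The evidence about how they pack together has largely been fitted away, even if the program charged for each break.

Rescore the existing alignments with a single superposition per hit.

First, export the N residue correspondences, preferably from before any final extension under a rigid distance cutoff, which would shift both N and RMSD. Look up their Cα atoms in the untouched bee model and library entry. Avoid the superposed output files, which may already be deformed.

Next, subtract the centroid of each matched set, giving columns aᵢ and bᵢ. Decompose H = Σ bᵢaᵢᵀ by SVD as USVᵀ, and obtain R = V diag(1, 1, det(VUᵀ)) Uᵀ. Your new RMSD is √(Σ‖aᵢ − Rbᵢ‖²/N). Include every match, since trimming distant ones would erase the disagreement you need to see. The result should usually exceed the blockwise value.

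Then rank hits by s = RMSD − mN, lowest first. Process labeled library pairs identically, and tune m and an acceptance threshold to remove as many unrelated pairs as possible while retaining, for example, 90% of homologs. Leave a query unassigned if nothing passes. Should you want p-values, standardize s against random unrelated pairs and use the lower normal tail, provided that distribution fits.

Finally, try both old and new RMSDs on superfamilies excluded from tuning, because the size of the benefit is not well established. Compare true negative rates at matched sensitivity, keeping difficult decoys separate from random ones.

A real relative with a large hinge movement may now score poorly, so view such hits and consider scoring their domains individually. A passing hit could also share a fold without sharing ancestry, so seek supporting evidence.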